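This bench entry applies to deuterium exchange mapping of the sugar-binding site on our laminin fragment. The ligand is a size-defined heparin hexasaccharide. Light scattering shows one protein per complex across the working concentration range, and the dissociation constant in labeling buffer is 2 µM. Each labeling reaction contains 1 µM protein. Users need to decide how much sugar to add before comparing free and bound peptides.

1. Saturate with 50 µM hexasaccharide during labeling. Occupancy, calculated as free ligand/(Kd + free ligand), will be about 96%.
2. Keep that concentration in the D2O buffer, so dilution does not empty sites.
3. Reserve protein excess for long heparin, which can cluster proteins, protect them globally and spoil coverage. These complexes hold one protein, so withholding sugar merely weakens the footprint.
4. Run the normal replicated time course against free protein. Check coverage and envelopes in your first labeled samples, since laboratories report mixed outcomes with heparin ligands.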